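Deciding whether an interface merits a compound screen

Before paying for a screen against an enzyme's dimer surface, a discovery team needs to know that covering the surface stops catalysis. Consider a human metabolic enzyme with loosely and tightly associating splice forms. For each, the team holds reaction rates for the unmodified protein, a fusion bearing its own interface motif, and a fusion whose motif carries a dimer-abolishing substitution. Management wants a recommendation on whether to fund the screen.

The recommendation depends on having a truly inert tail. A mutated motif tethered beside an intact site can still inhibit fully, so a sound target may be rejected as a fusion artifact. The tighter splice form offers no safeguard, because it may also bind the tail better. Before deciding, add a scrambled tail of unchanged composition and linker, with key contacts misaligned. Since precedent is slim, validate it in each form under identical assay conditions. The surface merits pursuit if the native tail inhibits while the scramble leaves the rate unchanged.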